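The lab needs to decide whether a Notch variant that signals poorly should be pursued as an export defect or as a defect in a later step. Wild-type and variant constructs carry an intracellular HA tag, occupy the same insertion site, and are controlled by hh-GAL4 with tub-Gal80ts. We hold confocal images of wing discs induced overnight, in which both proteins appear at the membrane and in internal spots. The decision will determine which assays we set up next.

Base the decision on newly made protein. Overnight images superimpose every stage of transport, so an internal spot could be arriving or leaving.

1. Raise both genotypes at 18 °C and shift them together to 29 °C for only two hours. This can already produce detectable Notch in single, well-separated posterior cells, giving you a starting point without clones.
2. Fix one group of each immediately. Return the rest to 18 °C to restore repression, and fix after one, two and four hours.
3. Search the posterior compartment at high magnification, using the anterior as background. Scattered positive cells are the expected outcome, so do not discard these discs as failed inductions.
4. Collect stacks through the full cell height. The earliest protein lies in perinuclear endoplasmic reticulum (ER) puncta, which apical sections can miss. Confirm them with Calnexin, because they resemble endosomes.
5. Adjust the pulse before comparing genotypes. Shorten it if labelled cells merge, and lengthen it if none appear.
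6. Establish the wild-type order. Look for Golgi signal at one hour with Golgin84, and signal across the apical membrane at two hours, compared with endogenously tagged Notch. At four hours, also look for endosomal and nuclear signal with Rab5, Rab7 and a DNA stain. These timings apply at 18 °C.
7. Make the decision from the later samples, since ER signal at the start is normal. Pursue export if the variant stays in the ER or Golgi after wild type reaches the surface. If both arrive, examine later steps. Nuclear HA suggests cleavage, although target gene expression may still be undetectable.

The schedule rests on limited, qualitative observations, so let your wild-type control calibrate it. Matching progress argues against a gross export block but leaves modest differences in rate possible.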